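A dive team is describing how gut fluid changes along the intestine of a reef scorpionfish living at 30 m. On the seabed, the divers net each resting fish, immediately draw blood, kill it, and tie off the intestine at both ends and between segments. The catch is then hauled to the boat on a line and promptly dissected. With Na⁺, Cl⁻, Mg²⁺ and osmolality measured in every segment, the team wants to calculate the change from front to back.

First establish whether seawater could enter the intestine during the haul, because that decides whether deck values can be used.

Suppose a segment holds fluid of resting concentration R. If seawater of concentration S comes to make up a fraction f of that fluid, the deck measurement is

D = (1 − f)R + fS.

Rearranging gives

f = (D − R)/(S − R).

Seawater is richer in NaCl and poorer in Mg²⁺ than intestinal fluid. Dragging a fish upward with its gut open probably makes f largest at the front, so Na⁺ falls rearward as though it were being absorbed. Finding R then requires fish that have recovered at habitat temperature.

These intestines, however, were tied shut before leaving the seabed. Hauling could add nothing to them, so f = 0 and D = R. No recovery group is needed.

Calculate posterior minus anterior concentration for each fish, and report the mean difference with its confidence interval for each variable. Read these differences as gradients that were present on the reef.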